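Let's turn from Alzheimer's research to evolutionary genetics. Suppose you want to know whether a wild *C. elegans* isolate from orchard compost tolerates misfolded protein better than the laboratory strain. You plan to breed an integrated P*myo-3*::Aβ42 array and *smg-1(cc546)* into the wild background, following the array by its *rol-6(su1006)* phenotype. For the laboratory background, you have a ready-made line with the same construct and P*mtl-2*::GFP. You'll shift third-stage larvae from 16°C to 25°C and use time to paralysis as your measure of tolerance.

The wild worms will roll, and the laboratory worms will glow. That difference matters, because in this inducible assay Rollers paralyze later than intestinal GFP strains carrying the same construct. This is bench experience without rigorous measurement behind it, but it points in just the direction that you would read as natural tolerance.

Your most valuable move is to give both backgrounds one marker. You are doing the crosses anyway, so breed in the GFP array from your reference line. Assay the pair together, and see whether the difference holds on repetition.

Next, harvest both strains 24 hours after upshift. Load 20 μg of protein per lane, probe with 6E10, add up the signal over the whole lane, and normalize to total protein. If the signals differ, tolerance is still tangled with dose. If they agree, an expression difference at that time is unlikely, though slower induction remains possible.

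Then repeat the key comparison with the Roller array in both backgrounds, and check that the effect points the same way.

What if you inherit the mismatched strains and rebuilding would take months? First score and blot the existing Roller and GFP lines in the laboratory background. With no gap and similar Aβ, you can reasonably keep your strains. With a gap that follows Aβ levels, pick lines matched for both expression and marker. With Rollers lagging at equal expression, build the matched control.

Now, why should Rollers be slower? Nobody knows. Perhaps rolling alters how muscles are used, or how we recognize paralysis. Or perhaps particular Roller arrays induce more slowly because of their copy number or insertion site, in which case a new Roller line need not lag, and matching markers alone wouldn't suffice.

Under either guess, the original comparison is unsafe. Cross in the GFP array, and check Aβ before calling the orchard worms tolerant.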